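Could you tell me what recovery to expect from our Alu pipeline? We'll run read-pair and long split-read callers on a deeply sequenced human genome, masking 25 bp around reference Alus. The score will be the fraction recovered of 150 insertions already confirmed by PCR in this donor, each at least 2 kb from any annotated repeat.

A tight mask around a single family usually makes me pause, since related sequences and far-reaching evidence can slip past it and imitate discoveries. Your output may well contain false calls at 7SL RNA loci, which resemble Alu, and pair-only calls hundreds of bases from reference Alus. A discovery catalogue would need a 200 bp exclusion around 7SL, plus a fragment-length Alu pad for pairs alone.

However, you're scoring only insertions known to be real, all well away from those places. False calls elsewhere enter neither your numerator nor your denominator.

Rough benchmarks from early sequencing are 70% per method and 90% combined, though your reads and isolated sites may do better. Run the pipeline as planned, and count the confirmed sites recovered by each caller and by both together.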